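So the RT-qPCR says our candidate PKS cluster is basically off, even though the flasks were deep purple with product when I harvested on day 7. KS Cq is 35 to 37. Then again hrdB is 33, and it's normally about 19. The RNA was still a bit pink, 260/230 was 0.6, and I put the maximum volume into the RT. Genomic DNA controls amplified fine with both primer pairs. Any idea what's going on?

Most likely, carried-over pigment or guanidine is inhibiting the RT or PCR. With hrdB 14 cycles late, you can't call the cluster off.

1. Repeat the RT with 1:10 and 1:100 RNA, including no-RT controls. If hrdB holds steady or comes earlier, that's inhibition. Repurify on a column with extra washes, aiming for colourless RNA and 260/230 near 2, and use 100 to 500 ng.
2. If dilution doesn't help, check for degradation on a gel and quantify by Qubit, since old mycelium gives poor RNA and pigment skews absorbance.
3. Transcription may also have finished by day 7, as pigment outlasts the message. Next time, sample before and as colour appears, stabilise the cells immediately, and extract with phenol/chloroform before the column.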